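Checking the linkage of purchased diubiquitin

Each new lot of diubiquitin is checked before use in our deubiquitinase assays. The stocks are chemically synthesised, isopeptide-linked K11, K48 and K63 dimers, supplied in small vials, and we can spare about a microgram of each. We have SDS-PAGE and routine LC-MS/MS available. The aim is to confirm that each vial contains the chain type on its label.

The bond between ubiquitin and its acceptor determines how much diglycine reaches the spectrometer. Thioesters and oxyesters can survive in part, but heat and prolonged alkaline digestion threaten scarce samples. Those cases call for unheated SDS, charged E2 standards and possibly an acidic digest. These dimers have isopeptide bonds, which withstand routine handling, so follow the normal procedure.

1. Heat each aliquot in reducing sample buffer for 5 minutes at 95 °C. Neither this heating nor DTT breaks the amide linkage.
2. Run a gel and excise the dimer, which separates it from any free ubiquitin.
3. Skip alkylation. Ubiquitin has no cysteine, and iodoacetamide can introduce misleading adducts.
4. Incubate with trypsin overnight at 37 °C in 50 mM ammonium bicarbonate. Lysine-linked diglycine is stable under these conditions.
5. Search for lysine carrying 114.0429 Da. Permit missed cleavages, since trypsin generally does not cut at the modified residue.
6. Release the lot when precursor mass and fragments identify the labelled linkage as the dominant one, because band size alone cannot establish chain type.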